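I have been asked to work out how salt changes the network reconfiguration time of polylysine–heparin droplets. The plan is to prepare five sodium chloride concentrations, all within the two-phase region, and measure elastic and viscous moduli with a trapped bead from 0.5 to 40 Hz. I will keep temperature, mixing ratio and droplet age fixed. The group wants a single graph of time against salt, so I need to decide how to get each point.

My first instinct is to invert the angular frequency at each crossover. But that number mixes timescales with viscosities. In some condensates with times fivefold or further apart, it ends up closer to the quick one, which only takes a fast mode with upward of about a quarter of the slow mode's viscosity. Salt might change that proportion in my droplets, and I could mistake the resulting movement for a change in the slow time.

So I need the times themselves. At each concentration I will set ω = 2πf and fit these together:

G′/ω² = η₀τ₀/(1 + ω²τ₀²) + η₁τ₁/(1 + ω²τ₁²)

G″/ω = η₀/(1 + ω²τ₀²) + η₁/(1 + ω²τ₁²)

If the interval for the fast time τ₀ includes zero, I will keep that component as a plain viscosity. I will also try η₀ = 0, which is the one-mode case. Should that fit adequately, or should a firmly determined τ₁ reproduce the inverse crossover, my first instinct is fine for that sample.

What do I expect? The slow time most likely follows the breaking and remaking of contacts. Salt is known to shorten it in an electrostatically driven condensate, so a decrease is a sensible prediction for these oppositely charged polymers. That makes my lowest-salt samples the likeliest to outrun the window. My bottom frequency is about 3.1 rad/s, corresponding to roughly 0.3 seconds.

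I will refit everything with the lowest point removed, then the lowest two. Any τ₁ that wanders, or exceeds that limit, needs lower frequencies. If drift prevents those, it gets an open symbol as an apparent time for my window.

I also want free-bead tracking at each concentration to check η₀ + η₁. Photobleaching cannot overrule the fit by itself, because recovery can stay nearly flat through large viscosity changes.

I will start with the lowest salt to establish the sweep range. Wherever two modes are clearly needed, the graph gets τ₁ and its uncertainty, with τ₀ and η₀/η₁ in an accompanying table.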